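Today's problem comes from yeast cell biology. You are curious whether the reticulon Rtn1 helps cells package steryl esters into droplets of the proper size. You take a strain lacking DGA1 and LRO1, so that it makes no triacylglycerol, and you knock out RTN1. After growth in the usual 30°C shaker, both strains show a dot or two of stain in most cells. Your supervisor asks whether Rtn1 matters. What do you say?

You say that you can't tell yet. With so few droplets, all of them small, you could remove seipin itself and see only a slight change.

The remedy is to grow the cells at 37°C for 24 hours. Write that down, because it matters more than anything else today. Warm cells hold more steryl ester and make more droplets, and seipin mutants now show an obvious mixture of tiny and supersized ones.

So take your parent, your knockout and a sei1Δ control in the same background, with at least three biological replicates. Grow them overnight, then dilute to OD600 0.1 in synthetic medium with 2% glucose and no inositol. Shake at 200 rpm for one day, one set at 37°C and another at 30°C. Make sure each strain reaches stationary phase and survives, or you may just be studying heat injury.

Next, add BODIPY 493/503 at 1 µg/mL and collect confocal stacks through whole cells, at super-resolution if you can. Make maximum projections, threshold them, and split touching droplets by watershed. Keep objects with circularity from 0.8 to 1.0, and look through the rejects for clusters. Your diameter is the major axis of a fitted ellipse.

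You want about 1,500 diameters per genotype, and counts from at least 100 cells, including those with none. Why not just average? Because dwarfs and giants cancel. Bin at 0.05 µm and compare Gaussian and log-normal fits using Akaike's information criterion. Expect a roughly Gaussian parent, and expect the seipin mutant to lose that shape.

When may you trust a negative? Only when the parent gains droplets with warming and the control is unmistakably abnormal. Even then, remember that this benefit is known for seipin complex mutants and may not extend to Rtn1. Heat also shifts phospholipids, acyl chain saturation and diacylglycerol, so steryl ester may be only part of the story.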